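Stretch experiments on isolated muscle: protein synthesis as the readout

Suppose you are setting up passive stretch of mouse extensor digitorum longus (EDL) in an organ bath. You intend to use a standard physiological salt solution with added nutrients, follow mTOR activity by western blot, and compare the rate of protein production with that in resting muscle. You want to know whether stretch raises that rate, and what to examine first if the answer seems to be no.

Examine the medium first. In Krebs-Henseleit buffer, stretch activates mTOR without detectably raising synthesis, even with 25 mM glucose and 1× MEM amino acids. In high-glucose DMEM it raises both. A strong p70S6K Thr389 band appears in either, so it cannot clear your medium.

The buffer might lack an ingredient of DMEM, or noise and batch variation might conceal a real rise. Neither explanation has been demonstrated, and DMEM works regardless.

For a new setup, proceed as follows.

1. Mount stretched muscles and resting controls in high-glucose DMEM at 37 °C, gassed with 95% O₂ and 5% CO₂.
2. Replace the medium every 30 minutes.
3. Apply intermittent 15% stretch, and supply ³H-phenylalanine to both groups from 60 to 90 minutes.
4. Compare tracer incorporation into protein. Take any signaling samples from DMEM as well.

If you would rather keep your solution and have only blots to support it, run a pilot.

1. In several mice, stretch one EDL and rest the other in your solution.
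2. Run DMEM pairs alongside as positive controls, matching total phenylalanine and tracer. Count the phenylalanine already in each medium.
3. Keep your solution if incorporation clearly rises in it.
4. If it clearly rises only in DMEM, switch and repeat your signaling controls there. This finds a usable medium without explaining the difference, and a small pilot can overlook a real rise in yours.
5. If neither responds, the pilot is inconclusive. Check the stretch, muscle viability, labeling and sample size.

The pattern comes from one setup, using young male mouse EDL with the stretch and timing above. For other muscles, animals, time points or active contractions, confirm the response by incorporation in whichever medium you choose.

Stay with supplemented buffer for questions about Thr389 alone, or if it already yields a reproducible increase in directly measured synthesis. Otherwise, move to high-glucose DMEM.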